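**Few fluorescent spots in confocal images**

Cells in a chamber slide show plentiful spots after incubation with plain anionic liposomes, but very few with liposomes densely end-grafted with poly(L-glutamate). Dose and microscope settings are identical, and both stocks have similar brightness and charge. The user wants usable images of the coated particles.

Spots appear where liposomes bind or enter cells, and dense poly(L-glutamate) grafts can reduce that association roughly tenfold. Raising detector gain cannot replace missing particles. Image 1, 3, 10 and 20 times the dose beside your usual plain control, subtract autofluorescence, and interpolate a matching dose, checking viability and wash background. If the signal levels off too low, adsorb the polymer over poly(L-arginine), which can exceed plain association tenfold. Both factors rest on one ovarian line. Test other coatings separately, because anchored hyaluronan can boost uptake in CD44-rich liver cancer cells.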